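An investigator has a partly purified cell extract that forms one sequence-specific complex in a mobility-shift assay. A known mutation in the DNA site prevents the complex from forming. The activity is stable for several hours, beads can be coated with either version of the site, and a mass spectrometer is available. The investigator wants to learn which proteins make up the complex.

**1. What would most people try first, and why might it disappoint?**

They would compare one pull-down on each DNA. Nonspecific proteins can swamp both lists, and some true factor binds mutant beads, so excluding control hits can exclude the answer.

**2. How should the binding be arranged instead?**

Divide the extract, in gel-shift salt with titrated poly(dI-dC), between equally loaded mutant and wild-type beads. After a cold hour, transfer each supernatant to fresh beads of the opposite type and incubate again. Both halves have now lost sticky proteins, and the half ending on mutant beads has already lost most of its factor. Wash the second beads identically, elute with salt steps, and analyze the active wild-type fraction beside its control. Rank enriched proteins by spectra and distinct peptides.

**3. How can the investigator tell whether it worked?**

Support for the approach is slim, so assay every stage. Activity must survive the first mutant beads, mostly vanish after the first wild-type beads, and finally elute only from wild-type beads. Leading candidates, tested alone and combined, should recreate the shift.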